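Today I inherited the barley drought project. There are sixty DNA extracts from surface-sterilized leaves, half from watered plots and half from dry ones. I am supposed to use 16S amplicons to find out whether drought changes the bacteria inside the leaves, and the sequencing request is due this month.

Nearly all this DNA must be barley, so general primers would mostly count its organelles. I'll start with 799F/1193R to discriminate against chloroplasts and cut the bacterial V5–V7 band away from the longer mitochondrial product. Some labs get almost pure bacterial reads that way, while others are left with over 90% host. I need a sequenced pilot of these leaves, since chloroplast product could hide in the correct band.

If the pilot is clean, I'll keep that protocol. If not, the classified reads will tell me what to block. A mitochondrial blocker alone can suffice in wheat leaves, but I shouldn't assume barley behaves likewise. Each blocker must match the offending organelle's rRNA gene exactly, match bacteria poorly, melt above the primers, and end in a 3′ C3 spacer. It goes into the first PCR, and size selection stays.

I'd then sequence three extracts both ways, with a blank, checking enrichment and missing taxa. My order per sample will be the rarefaction plateau depth divided by my lowest bacterial fraction.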